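# With PEG 8000, light scattering gives Salactin critical concentrations close to those from pelleting

When measuring an actin's critical concentration (Cc), one expects a protein that pellets with ATP to scatter light in the same buffer. Salactin, an actin homolog from *Halobacterium salinarum*, pellets with ATP in 2.9 M KCl, yet can give no right-angle scattering signal after three hours without PEG. That missing signal is less certain than the behavior with PEG. In about 17% PEG, Salactin forms long bundles with ATP but not ADP, and scattering gives a Cc close to that from PEG-free pelleting.

Macromolecular crowding is a likely but unproven explanation for PEG's effect. Whether PEG gathers existing filaments or promotes assembly isn't established.

Use PEG for Salactin scattering, and start with the same recipe for similar proteins.

1. Exchange the protein into ATP-free buffer containing 2.9 M KCl. Measure its concentration by BCA assay, since Salactin lacks tryptophan.
2. Obtain a reference Cc by pelleting a concentration series without PEG. Incubate with 2.5 mM MgATP or MgAMP-PNP for three hours at 37 °C, then spin at 436,000 × g for 30 minutes at 37 °C. Bracket roughly 1 µM protein for ATP, and go severalfold lower for AMP-PNP.
3. For scattering, mix a matching series with 17.6% PEG 8000 and either 3 mM MgATP or 2 mM MgAMP-PNP.
4. Include ADP and protein-free controls at the same PEG and final KCl concentrations. If their scattering rises, suspect aggregates or salt crystals.
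5. Read scattering at 90° and 315 nm. An endpoint after three hours at 37 °C works. Subtract the blanks and estimate Cc from the concentration where the signal starts to rise.
6. Report both results as apparent Cc values. For Salactin, expect scattering to read roughly a tenth of a micromolar below pelleting, which is about a third of the Cc with AMP-PNP.

This agreement holds for Salactin in 2.9 M KCl at 37 °C. Don't assume it extends to other proteins, crowders, PEG doses or salt levels, including the roughly 4.5 M KCl inside cells. Keep pelleting as your reference when any of these change. PEG-free scattering remains appropriate for actins that already give a clear signal.

Do not infer native dynamics from these reactions. Dye-labeled Salactin bundles in PEG show no depolymerization over an hour, although tagged Salactin is dynamically unstable in cells.

If a haloarchaeal actin pellets with ATP but does not scatter, add 17.6% PEG 8000 before concluding that it fails to polymerize.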